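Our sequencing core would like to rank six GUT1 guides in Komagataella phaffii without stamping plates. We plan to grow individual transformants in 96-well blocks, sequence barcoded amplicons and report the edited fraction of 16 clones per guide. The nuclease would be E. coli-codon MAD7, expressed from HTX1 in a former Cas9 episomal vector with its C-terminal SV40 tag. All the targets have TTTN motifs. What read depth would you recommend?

The SV40 tag on your MAD7 matters more than read depth. With this promoter, both E. coli-codon and human-codon MAD7 disrupt GUT1 in far fewer clones with that nuclear localization signal than with the one from the yeast's Set7 protein. Sequencing faces the same shortage of mutants as plating does. With 16 clones each, good guides could score zero alongside bad ones, however deeply you read.

It could be that SV40 is concealed on MAD7 or compromises its activity, or, just as plausibly, that Set7 admits only as much enzyme to the nucleus as cells can bear.

Rebuild with a single C-terminal Set7 signal, preferably on a human-codon gene. Don't assume that yeast codon optimization would be better still, as such a gene can give no disruption with Set7. Pilot the new plasmid on about 40 transformants with a validated GUT1 guide, and report frameshifts separately from in-frame changes. Your normal depth for genotyping clones will do. Hold the six-guide run until that pilot shows ample editing.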